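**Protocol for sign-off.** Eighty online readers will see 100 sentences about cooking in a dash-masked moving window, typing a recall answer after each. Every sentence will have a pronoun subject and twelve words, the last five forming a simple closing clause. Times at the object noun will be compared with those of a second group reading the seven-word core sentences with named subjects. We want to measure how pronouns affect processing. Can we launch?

**Comments.** The two arms differ in the total amount presented, as well as in the variable of interest. When the extent of a task is visible at the outset, its later portions can influence earlier behaviour, possibly because people spread their time over what lies ahead.

Here the closing clause is on screen as dashes while the object is being read. The bias to expect, known from experience with this task, is faster reading in the pronoun arm. Pronouns would look helpful, or a real cost would be hidden.

Unchanged words can take about a quarter less time in lengthened sentences, despite harder recall. Total length therefore threatens every region, including those before the addition. Revise before launching:

1. Append the same closing clauses to the named-subject sentences, so that both versions have twelve words.
2. Assign readers randomly to versions within one recruitment period.
3. Keep trial counts, any fillers and the proportions of recall questions identical.
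4. Compare log reading times at the object, with random effects for participants and items.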